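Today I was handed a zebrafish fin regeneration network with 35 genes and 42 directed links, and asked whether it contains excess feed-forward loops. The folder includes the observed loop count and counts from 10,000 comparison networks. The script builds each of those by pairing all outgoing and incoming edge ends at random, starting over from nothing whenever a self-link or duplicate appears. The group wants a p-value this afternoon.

First I check how the comparison networks arose. Had each been edge-switched from its predecessor, they could be strongly correlated, and I would need several independent runs before trusting the significance. Here each is built afresh, with invalid attempts discarded whole, so the draws are already independent and uniform. One batch will do. The files hold counts, which match the question, so no shifting concentration denominator is involved.

I will go ahead, find the number b with at least the observed loop count, and report p = (b + 1)/10,001.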